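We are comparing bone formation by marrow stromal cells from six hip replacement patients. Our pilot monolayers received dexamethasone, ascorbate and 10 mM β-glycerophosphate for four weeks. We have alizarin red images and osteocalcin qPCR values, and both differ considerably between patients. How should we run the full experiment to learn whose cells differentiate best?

Start with what produces those readings. Free phosphate equals the medium's baseline, plus what has been released from β-glycerophosphate, minus what has been consumed. Release depends largely on alkaline phosphatase, which varies between patients and with culture age, and every feed resets the accumulation. Because phosphate itself shifts osteocalcin, your comparison mixes cell behavior with dose.

It follows that you should remove the release term. Replace β-glycerophosphate with 0.3 M sodium phosphate, pH 7.4, diluted 1:100 to add 3 mM. Keep induced wells without added phosphate as RNA controls.

Staining likewise sums two things, bone-like mineral and nonspecific precipitate, which even infrared spectra can confuse. Composition helps distinguish them. Wash and fix layers in Tris-buffered saline, extract in 1 M HCl for 48 hours at 37 °C, and centrifuge. Measure calcium with o-cresolphthalein complexone and phosphate with malachite green. A molar calcium-to-phosphate ratio well below bone's 1.63 suggests precipitation.

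The evidence is limited and laboratories report mixed results, so check the ratio for each patient and confirm steady phosphate in spent medium.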